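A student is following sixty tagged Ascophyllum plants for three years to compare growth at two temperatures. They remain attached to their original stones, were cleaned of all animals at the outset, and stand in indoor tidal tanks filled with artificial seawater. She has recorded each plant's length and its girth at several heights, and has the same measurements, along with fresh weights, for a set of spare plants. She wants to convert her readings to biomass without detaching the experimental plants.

Use length, L, times maximum circumference, C, squared, calibrated against the weighed spares.

The reason is geometric. Gathered shoots form a roughly circular bundle whose widest cross-section has area C²/(4π). For plants of similar shape, volume is proportional to that area times length. If packing and tissue density are also similar, mass B is proportional to LC². Allowing for changes in shape with size gives ln(B) = a + b ln(LC²).

This derivation assumes that the tape encloses only seaweed. On shores where mussels settle in the canopy, shells add to C, and separating shoots tied by byssus threads breaks them. There, circumference 2–3 cm above the holdfast is preferable despite its weaker fit.

These plants, however, started clean and live in artificial seawater, which brings no mussel larvae. Their shoots will separate freely, so moving the tape to the base would sacrifice precision for nothing.

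She should fit the equation, check its residuals, and estimate each mass as exp(a + b ln(LC²) + s²/2), where the residual variance s² corrects the back-transformation bias.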